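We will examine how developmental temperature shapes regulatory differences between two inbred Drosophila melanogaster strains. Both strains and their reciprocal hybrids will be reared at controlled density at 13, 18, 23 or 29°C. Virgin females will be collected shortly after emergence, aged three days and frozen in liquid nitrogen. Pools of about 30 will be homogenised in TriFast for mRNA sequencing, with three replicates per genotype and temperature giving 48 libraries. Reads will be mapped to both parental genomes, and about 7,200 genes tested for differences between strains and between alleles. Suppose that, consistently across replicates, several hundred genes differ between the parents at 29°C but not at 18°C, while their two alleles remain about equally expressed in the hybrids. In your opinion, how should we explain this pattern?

The parental comparison measures each transcript's share of whole-fly mRNA, whereas the hybrid comparison measures two alleles within the same cells. A cis difference stays with its allele and should persist as imbalance in the hybrid. A difference in diffusible regulators or physiological state acts on both alleles and leaves them balanced. Without any temperature-dependent strain difference, the parents would differ about equally at 18 and 29°C.

Stray males could imitate this pattern, since even one among 30 flies would add conspicuous testis and accessory gland transcripts. However, they would have to enter one strain's pools preferentially, at 29°C, across all three replicates. Occasional sorting errors would mostly inflate variance, so this is unlikely, and male-specific transcripts such as roX1, roX2 and seminal protein genes provide an easy check.

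Allelic balance could also reflect too few informative reads. That may affect individual genes with few SNPs, but it is unlikely to conceal cis effects across hundreds whose ratios centre on equality. Mapping to both parental genomes also limits reference bias.

Finally, whole-fly RNA responds to tissue proportions. If heat affects ovary maturation more in one strain, many transcripts could shift together while hybrid alleles remain balanced. This could plausibly account for some of the genes, but it is still a strain-specific response acting in trans in the broad sense. It limits claims about mechanism, and would show as a coordinated shift in ovary and maternal transcripts.

The best explanation is temperature-dependent trans-regulatory divergence. The strains carry genetic differences that are buffered or silent at 18°C but alter upstream regulation or physiology at 29°C, and in hybrids both target alleles share that upstream environment. A few loci could drive hundreds of targets. The assignment should rest on a strain-by-temperature interaction and on parental ratios that differ significantly from the hybrid allelic ratios.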